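When is one band really two? Researchers studying infected immune cells face this question with gasdermin D, a protein that punctures membranes after being cut. It can yield two pieces of nearly the same size, only one matching the puncturing form. Antibodies recognise both, so activation is easily overcounted.

Horse breeding laboratories meet the problem in a centrifuge tube. Healthy and damaged sperm both float on a sufficiently dense liquid, forming a single layer that looks purified. Only a liquid of intermediate density parts them. In either setting, a sorting method has given different things the same address.

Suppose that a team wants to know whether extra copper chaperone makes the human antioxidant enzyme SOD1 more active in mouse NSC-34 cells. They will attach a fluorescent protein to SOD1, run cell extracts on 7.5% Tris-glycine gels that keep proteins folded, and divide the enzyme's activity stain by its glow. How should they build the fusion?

They too will recognise their target by where it stops, so they must ask what else stops there. Mouse cells make their own SOD1, which registers in the stain but does not glow. Like the second fragment or the damaged sperm, it could swell the total unnoticed. A chaperone acting on the mouse enzyme might then be thought to help the human one.

The tag offers a way to part them, much as the intermediate liquid does, although the right choice has to be learned by experiment. The familiar green tag, EGFP, leaves human SOD1 too close to mouse SOD1 on this gel for accurate measurement. The red tag tdTomato moves it far enough away.

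The team should build SOD1-tdTomato and keep green fusions for microscopy and denaturing blots. They should photograph the fluorescence, stain the same gel and superimpose the pictures, measuring only after untransfected cells and an inactive fusion, such as G85R, show no activity where the red bands lie.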